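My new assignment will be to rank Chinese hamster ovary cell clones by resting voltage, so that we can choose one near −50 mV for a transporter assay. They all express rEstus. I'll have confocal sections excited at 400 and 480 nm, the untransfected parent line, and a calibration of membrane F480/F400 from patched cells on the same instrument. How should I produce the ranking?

We're choosing by absolute voltage, so stray light in the denominator could make me pick the wrong clone. Widefield rEstus images can show internal spots that are strong at 400 nm and weak at 480 nm. Averaging them in shrinks the ratio, which reads as extra depolarization. I don't know whether that carries over to hamster cells on a confocal, and that is reason enough to test it before trusting filled outlines.

First I'll view both channels for the clones and the parent line, all acquired identically. Next I'll trace clean membrane around each expressing cell, stepping around any spots, and calculate (F480 − background480)/(F400 − background400) from one set of pixels. Then I'll repeat the calculation for the filled outline.

Equal ratios leave me free to use either. If filled outlines give less, my first move is to use membrane traces for every clone and every patched cell. I'll exclude spots peculiar to the clones, and add an autofluorescence subtraction if the parent's are equally bright. Then I'll convert to millivolts and rank.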